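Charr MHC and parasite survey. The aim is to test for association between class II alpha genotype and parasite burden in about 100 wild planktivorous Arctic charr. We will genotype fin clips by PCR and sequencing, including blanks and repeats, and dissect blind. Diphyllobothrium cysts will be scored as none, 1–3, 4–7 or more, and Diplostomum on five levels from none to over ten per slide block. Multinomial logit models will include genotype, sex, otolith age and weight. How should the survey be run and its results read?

Older, larger charr accumulate more parasites, which could mimic a genotype effect if genotypes differed in age or size. The models include both, and sampling one morph limits differences in diet and ancestry. Coarse scores lose some detail, but blind scoring keeps that loss from favouring any genotype. With about 100 fish, rare genotypes and sparse adjacent score classes should be pooled by rules set beforehand.

Run the survey as planned, testing genotype for each parasite with a likelihood-ratio test and reporting odds ratios with confidence intervals. A clear genotype term indicates an association with burden in this morph, while a null result weighs against large effects but leaves modest ones possible.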